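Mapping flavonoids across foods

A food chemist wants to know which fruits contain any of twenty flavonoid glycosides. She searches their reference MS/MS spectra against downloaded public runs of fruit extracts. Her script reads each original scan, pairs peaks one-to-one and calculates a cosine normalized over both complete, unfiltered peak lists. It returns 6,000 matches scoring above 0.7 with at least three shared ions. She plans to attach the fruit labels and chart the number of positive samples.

She can proceed as planned. Match counts become inflated when a fast indexed search scores simplified spectra, which may omit peaks that argue against a match. Such hits need rescoring against the original scans before anyone counts them. Her script already used those scans with every peak included, so repeating the calculation would return the same numbers.

She therefore joins the labels, counts each sample once per compound, and plots positives alongside the number of samples searched for each fruit. As usual, the identifications are putative until confirmed with standards run under identical conditions.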